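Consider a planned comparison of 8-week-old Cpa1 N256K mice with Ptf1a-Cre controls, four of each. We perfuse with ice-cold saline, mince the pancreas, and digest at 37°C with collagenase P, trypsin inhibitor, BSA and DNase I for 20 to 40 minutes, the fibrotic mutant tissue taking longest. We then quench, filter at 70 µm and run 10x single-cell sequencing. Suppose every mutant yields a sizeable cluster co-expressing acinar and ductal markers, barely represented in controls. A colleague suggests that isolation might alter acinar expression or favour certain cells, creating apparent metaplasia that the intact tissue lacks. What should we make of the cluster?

I'll follow an acinar cell out of the pancreas. During digestion it switches on stress genes, and mutant cells get up to 20 minutes longer. That can raise Fos, Jun and heat-shock transcripts, but acquiring a broad ductal programme takes many hours to days. The timing difference is far too short to explain that.

Next the cell may burst or stay on the filter, while sturdier duct-like cells pass. This could inflate the cluster's share severalfold, but selection can only enrich cells already present.

Burst cells also release abundant enzyme RNA, which can enter ductal droplets, and incompletely separated cells can form doublets. Controls supply plenty of acinar RNA too, however, so their ductal cells should be similarly contaminated. I would check that the cluster remains distinct from ordinary ducts after ambient correction and doublet removal, and I expect it will.

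I read the cluster as most likely real acinar-to-ductal metaplasia, which fits the chronic injury from misfolded CPA1 and the fibrosis already present. I would not equate its size with tissue frequency. Staining intact sections for amylase with CK19 or SOX9 would confirm the state and measure its abundance.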